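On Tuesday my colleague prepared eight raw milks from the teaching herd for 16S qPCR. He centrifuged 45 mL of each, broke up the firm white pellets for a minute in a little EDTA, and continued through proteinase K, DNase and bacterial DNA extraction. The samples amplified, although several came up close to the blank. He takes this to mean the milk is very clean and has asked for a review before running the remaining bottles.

Review: The preparation may be weakening the signal. Those firm pellets contain clotted casein, and brief EDTA treatment afterward does not match preventing the clot, however adequate the amount seems. Mix 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL of milk before centrifuging. With this host depletion, expect Ct to fall by up to about two cycles, or three- to fourfold more signal. That estimate rests on little evidence, so compare both orders on replicate portions of one bottle, then use one order throughout.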